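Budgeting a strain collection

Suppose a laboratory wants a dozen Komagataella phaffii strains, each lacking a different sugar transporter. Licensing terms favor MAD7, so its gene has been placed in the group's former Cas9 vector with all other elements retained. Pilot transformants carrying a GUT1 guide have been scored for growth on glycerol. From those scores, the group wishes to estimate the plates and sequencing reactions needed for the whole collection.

A budget drawn directly from this pilot may mostly reflect an avoidable weakness in the vector. Cas9 plasmids commonly supply an SV40 nuclear localization signal (NLS). With human-codon MAD7, substituting the signal from the host protein Set7 can lift disruption from a few percent to more than half at a favorable site. The construct should therefore be settled first.

Assemble a start codon, human-codon MAD7, a single C-terminal Set7 NLS and a stop codon. Make an SV40 control and, where possible, combine each signal with several coding sequences. Even human optimizations differ severalfold, and the better signal can depend on the gene. Host optimization may yield few transformants and no editing. Toxicity from excess nuclear enzyme is one untested explanation, so stronger promoters and additional signals cannot be assumed to help.

Express guides with the developer's E. coli scaffold, flanked by ribozymes. Select at least two 21-nucleotide spacers, since some are inactive. Their protospacer adjacent motifs should begin with three thymines, as those beginning with cytosine almost never work.

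Holding the GUT1 guide constant across constructs, test 40–70 random transformants from each for poor glycerol growth, and note total yield. When an SV40 construct disappoints, exchange its signal before recoding it.

Next, measure the best construct's disruption frequency, p, at several transporter genes. A 95% chance of at least one mutant requires ln(0.05)/ln(1−p) colonies, rounded up. That is 74 colonies when p is 0.04, but four when p is 0.60. Allow for sequencing and spare candidates, because about one edit in three may be in frame.

The preference for Set7 rests on little evidence across guides, loci and promoters, and N-terminal or doubled signals remain untested. Other hosts or nucleases need their own comparison. Even optimized MAD7 misses many genes on a first attempt, so Cas9 remains preferable wherever licensing and target sites permit.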